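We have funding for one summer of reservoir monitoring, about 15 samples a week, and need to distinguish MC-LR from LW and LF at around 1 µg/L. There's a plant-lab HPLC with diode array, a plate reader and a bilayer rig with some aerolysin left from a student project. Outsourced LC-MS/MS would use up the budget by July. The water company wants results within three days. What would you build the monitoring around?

I'd build it around the HPLC with diode array, after solid-phase extraction. That is an established approach (ISO 20179 is a good starting point), reaches 1 µg/L and handles 15 samples within three days. Validating aerolysin in reservoir water could take the whole summer.

1. Collect 1 L in amber glass, keep it cold and filter 500 mL through glass fibre within a day. Freeze the remainder as a backup, leaving room for expansion.

2. Freeze and thaw the filter, then extract it in 75% methanol, because much of the toxin is usually inside cells. Report the sum of this and the dissolved fraction.

3. Load the filtrate onto a conditioned 500 mg C18 cartridge, wash with 10 to 20% methanol, and elute with methanol containing 0.1% TFA. Evaporate and redissolve in 500 µL of 50% methanol. At full recovery, 1 µg/L becomes 1 µg/mL. Minimise plastic contact, since LW and LF adsorb readily.

4. Run a C18 column with roughly 30 to 70% acetonitrile over 35 minutes, with 0.05% TFA in both solvents. Quantify at 238 nm against all three standards, from 0.1 to 5 µg/mL. LR elutes first, while LW and LF run late and close together. LW's maximum near 222 nm helps distinguish it.

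5. Include a blank and a reservoir sample spiked at 1 µg/L in every batch, aiming for 70 to 120% recovery of each variant.

Extract on day one, run overnight and report on day two, leaving a day for repeats. Order standards now and allow two weeks to establish recoveries.

Reserve some money for LC-MS/MS on the first positives and ambiguous peaks, and agree beforehand with the water company which result triggers an immediate call. If HPLC time is tight and most samples are negative, screen lysed samples by Adda ELISA on the plate reader and extract only those above about 0.3 µg/L. ELISA alone cannot distinguish the variants.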